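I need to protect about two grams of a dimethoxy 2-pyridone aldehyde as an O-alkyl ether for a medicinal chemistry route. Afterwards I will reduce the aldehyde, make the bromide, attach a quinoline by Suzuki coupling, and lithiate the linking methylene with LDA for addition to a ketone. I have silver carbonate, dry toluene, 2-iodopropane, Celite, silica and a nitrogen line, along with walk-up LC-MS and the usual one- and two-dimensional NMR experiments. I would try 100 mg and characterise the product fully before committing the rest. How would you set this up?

Your pyridone can alkylate on oxygen or nitrogen, but a silver base, a nonpolar solvent and a secondary halide all favour oxygen, so I am fairly confident the isopropyl ether will dominate. The isomers share a mass, but your NMR experiments will distinguish them. Expect an O-isopropyl methine carbon near 68–70 ppm, against roughly 45–55 ppm on nitrogen, with HMBC from its proton to one ring carbon instead of two.

Some iodide will escape as propene, which the customary excess covers. Unreacted pyridone may sit in the solids as its silver salt, making the solution look fully converted, but your trial yield would expose that before the two grams are at risk. Oxidation to the acid is unlikely in dry toluene under nitrogen.

The ether should survive borohydride and Suzuki conditions. Hot or concentrated HBr could return it to the pyridone, but ordinary cold bromination, or mesylation followed by lithium bromide, should leave it intact. Isopropyl also offers LDA no benzylic protons to compete with your linking methylene, so I see no reason to change the group.

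I would run the 100 mg trial as you propose. Stir it with about 1.5 equivalents of silver carbonate and 3 equivalents of 2-iodopropane in 3–5 mL of dry toluene at 80 °C, under nitrogen with a good condenser and protected from light. Follow it by LC-MS, expecting an overnight reaction, then cool, filter through Celite, rinse the cake well with ethyl acetate and purify on silica. If the yield is good and NMR shows the O-isopropyl ether with its aldehyde intact, commit the rest under the same conditions.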